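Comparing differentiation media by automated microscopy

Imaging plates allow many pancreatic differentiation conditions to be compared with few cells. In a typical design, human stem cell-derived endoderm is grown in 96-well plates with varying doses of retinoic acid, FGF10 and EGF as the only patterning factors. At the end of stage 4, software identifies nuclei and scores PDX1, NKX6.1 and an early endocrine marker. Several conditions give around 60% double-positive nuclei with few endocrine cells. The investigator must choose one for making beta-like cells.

Ranking wells on these scores can select a medium that yields almost no beta-like cells. When BMP is not inhibited, the very nuclei counted as progenitors may also express the intestinal factor CDX2. Inspecting PDX1-negative patches will miss this. Nor should wells be rewarded for having few premature endocrine cells, since productive cultures may have more of them.

First, stain replicate wells for PDX1, NKX6.1 and CDX2 together, with a nuclear dye. Set thresholds using definitive endoderm imaged at the same settings.

Second, plot CDX2 against NKX6.1 for individual nuclei, excluding any that overlap, and calculate the following for each well:

CDX2+ share = triple-positive nuclei ÷ all PDX1+/NKX6.1+ nuclei.

Whole-well CDX2 intensity cannot replace this measure, because good cultures may contain CDX2+ cells that lack NKX6.1. Favor wells with plentiful, largely CDX2-negative progenitors. No cutoff is validated, so calibrate one against final yield for each line.

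Third, where the share is high, test 50 ng/mL Noggin throughout stages 2–4. Require both reduced CDX2 and preserved PDX1/NKX6.1. Shorter courses may not deliver both, and stage 2 Noggin can reduce progenitor formation, so check every line.

Finally, put all shortlisted conditions and the original medium through an identical endocrine induction. Score NEUROD1 and NKX2.2 after about three days, and make the choice on eventual C-peptide+/NKX6.1+ yield. This step is essential because low CDX2 does not establish competence. Cells given 100 nM LDN193189 during stage 2 alone can look just like those given sustained Noggin, yet differentiate no better than untreated cells.

The evidence for Noggin rescue is narrow, and CDX2 is a warning sign whose causal role is unproven. The parallel induction shows whether the benefit holds for the line and cues in use, although it says nothing about maturity or performance after transplantation.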